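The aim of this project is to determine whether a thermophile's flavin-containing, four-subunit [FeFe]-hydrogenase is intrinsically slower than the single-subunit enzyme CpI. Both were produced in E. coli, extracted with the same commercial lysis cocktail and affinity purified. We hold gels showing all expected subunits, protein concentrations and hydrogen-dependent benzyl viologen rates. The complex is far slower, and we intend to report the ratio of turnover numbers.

The ratio will be calculated only after extraction has been validated. Identical handling does not ensure a fair comparison, because CpI can tolerate detergent lysis while a multisubunit enzyme may purify with a tiny fraction of its activity. This is documented for just one complex, so we will check ours directly.

Pellets from three independent cultures will each be divided. One portion will follow the original procedure. Another will be sonicated below 10 °C under argon in nitrogen-saturated buffer containing 1 mM DTT and 2 mM FMN. A third will receive the cocktail with those same additives. After confirming resin compatibility, we will also test the complex with and without fresh dithionite. CpI buffers will contain 3 mM fresh dithionite and 1 mM DTT.

We will calculate activity per milligram in extracts and eluates, subtracting nitrogen controls. If sonication gives higher activity, those preparations will replace the originals. Apparent turnover per second will equal specific activity in µmol H₂/min/mg multiplied by kilodaltons per catalytic site, divided by 60. Conclusions will cover dye activity at the assay temperature only.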